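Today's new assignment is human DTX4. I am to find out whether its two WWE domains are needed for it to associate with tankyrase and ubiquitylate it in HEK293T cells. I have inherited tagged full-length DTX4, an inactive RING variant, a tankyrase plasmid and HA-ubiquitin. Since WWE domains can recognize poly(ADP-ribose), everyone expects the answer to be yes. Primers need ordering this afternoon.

My first thought was to change a conserved tryptophan in each WWE. But two broken domains might hamper a protein that would function without them, and I would simply get the answer everyone expects. Using RING-DTC alone is no safer, because it also loses the proline-rich region.

So the primers will remove both WWE folds and nothing more. I will take the boundary from DTX4's own predicted structure, since paralogs differ, and keep the entire linker.

I will run this beside wild type, inactive RING and vector at comparable expression. Co-immunoprecipitation will report binding, and an HA pull-down probed for tankyrase will report modification. Provided wild type rises above background, a working deletion means the WWEs are unnecessary in this overexpression assay. A dead one sends me to alternative junctions and a self-ubiquitylation check.

The tryptophan mutant can follow. The case against such mutants is thin, so a direct comparison is worthwhile, but an active deletion settles necessity. Poly(ADP-ribose) dependence gets a separate test with inactive tankyrase, because another region could recognize the polymer.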